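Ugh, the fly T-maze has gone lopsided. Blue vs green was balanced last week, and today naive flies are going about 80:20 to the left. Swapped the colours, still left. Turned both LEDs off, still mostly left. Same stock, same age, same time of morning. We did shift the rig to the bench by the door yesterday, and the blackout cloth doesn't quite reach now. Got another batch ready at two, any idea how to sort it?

It's most likely light from the door getting under the cloth. A bias that survives swapping the colours and turning the LEDs off points to the surroundings, and the timing fits the move. If you can, put the rig back on its old bench before two. Otherwise, close the gap with a cardboard box or foil and black tape.

To confirm, turn the whole rig 180 degrees and run 30 to 50 spare flies with the LEDs off. If they head for the same side of the room, it's the location. If they follow the same arm, it's the maze. Then work through these in order:

1. Look for stray light. Put a phone inside, facing the gap, and take a timed night-mode photo with the door open and shut. Cover any glow, including equipment indicator lights.
2. Check for a draught or temperature difference if proper darkness doesn't fix it. Hang a strip of tissue nearby and measure at both arm ends. Shut the door, box the rig and give it 20 minutes to settle.
3. Check the level along the arms, since flies walk uphill and the new bench may slope. A phone level and some card shims will do.
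4. If the bias follows the arm, reseat the tubes and check that the slider lines up with both openings, as the move may have knocked it. Fit clean tubes to remove any odour too.

Before using the real batch, run three or four fresh groups of spares in the dark. You want an average near 50:50 with no consistent direction, though a single 60:40 with 50 flies is ordinary noise. Then check blue against green in both orientations, in case an LED shifted.

If it's still lopsided at two, use that batch for troubleshooting, because a bias this strong can hide a colour preference even with counterbalancing. Flag any data collected since the move, too.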